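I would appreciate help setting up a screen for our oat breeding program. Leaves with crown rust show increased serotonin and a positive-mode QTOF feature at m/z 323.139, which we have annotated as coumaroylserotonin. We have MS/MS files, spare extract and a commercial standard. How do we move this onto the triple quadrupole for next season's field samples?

Let the leaf spectrum choose your product ion. In beer from Fusarium-infected malt, this mass can accompany serotonin and resemble coumaroylserotonin while giving cinnamoyl at 131.050 instead of 147.044, because the extra oxygen belongs to the amine. Tuning on coumaroylserotonin could miss such an isomer.

That assignment may not carry over to oats. Inspect your files for 131.049, 147.044 or 163.039, indicating cinnamoyl, coumaroyl or caffeoyl respectively. Then spike in your standard. Keep the annotation if both retention and acyl ion agree. Otherwise, optimize the observed transition using leaf extract.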